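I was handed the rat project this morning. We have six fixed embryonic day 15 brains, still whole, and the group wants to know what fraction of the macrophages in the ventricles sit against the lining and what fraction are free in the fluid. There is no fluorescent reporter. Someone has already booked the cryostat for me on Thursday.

These fractions come from wherever cells end up after processing. Macrophages merely adhering to the lining can detach from mounted cryosections, so I would score attached cells as floating or miss them altogether.

Instead, I'll embed the unopened brains in agarose and cut 500 µm vibratome slices. Crucially, I'll drop fresh agarose onto each straight away and let it set under a temporary coverslip. Then I'll stain through the gel for Iba1, CD206 and ZO-1 and image away from the cuts.

The evidence is limited and comes from mice, so I'll pilot this, watching for clumps and bare patches.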